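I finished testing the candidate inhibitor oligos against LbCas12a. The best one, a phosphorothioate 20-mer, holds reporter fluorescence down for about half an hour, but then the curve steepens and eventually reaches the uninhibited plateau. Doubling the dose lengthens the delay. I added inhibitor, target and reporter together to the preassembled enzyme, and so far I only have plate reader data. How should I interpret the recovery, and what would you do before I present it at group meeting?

My best bet is that the oligo is a competing substrate that gets used up. Activated LbCas12a can slowly cut even fully phosphorothioate DNA, so it could gradually destroy the inhibitor and then turn to the reporter, with a larger dose lasting longer. This may not hold for every oligo or assay, so check yours with the gel below. Because you added everything together, the oligo could instead be delaying target binding, which eventually wins because it is nearly irreversible. The shared plateau probably just reflects reporter exhaustion.

I would do these in order, using your current concentrations:

1. Change the order of addition. Activate the enzyme with target for 15 to 30 minutes at 37 °C, then add inhibitor and reporter. If the lag persists, the oligo inhibits active enzyme. If it disappears, the oligo mainly delays activation.
2. On the same plate, incubate activated enzyme with inhibitor for 0, 15, 30 and 60 minutes before adding reporter. Consumption predicts a shrinking lag. Include matching wells without inhibitor to track enzyme ageing.
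3. Add fresh inhibitor just as the curve steepens, while plenty of reporter remains. A second pause supports depletion.
4. Look at the oligo directly. Stop samples at 0, 15, 30, 60 and 120 minutes in formamide with EDTA, run a 15 to 20% urea gel, and stain with SYBR Gold. Aim for 20 to 50 ng of oligo per lane, with no-target and no-inhibitor controls. Target-dependent loss of the full-length band around recovery would be your strongest evidence.
5. Run four or five doses in triplicate at two activated enzyme concentrations. With consumption, the lag should scale roughly with the ratio of inhibitor to enzyme. Include a scrambled phosphorothioate 20-mer, since this backbone binds proteins nonspecifically.

If it is being cut, a version with locked nucleic acid (LNA) at every position is more likely to survive. It may no longer bind the enzyme, though, so retest both stability and inhibition.

If time is short, prioritise the order of addition and the gel. At group meeting, show the full curves and lag against dose, and call it "transient, dose-dependent inhibition", with consumption as your working hypothesis. Leave out an endpoint IC50, since it would depend heavily on when you read the plate.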